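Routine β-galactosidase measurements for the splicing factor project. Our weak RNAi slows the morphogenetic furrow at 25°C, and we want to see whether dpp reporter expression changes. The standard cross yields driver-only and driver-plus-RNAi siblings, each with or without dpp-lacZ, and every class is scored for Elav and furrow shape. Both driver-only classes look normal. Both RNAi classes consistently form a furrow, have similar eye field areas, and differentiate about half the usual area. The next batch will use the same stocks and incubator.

Use dpp-lacZ as planned.

A reporter misleads when it enhances a weakened genotype while leaving controls untouched. In a partial knockdown, this can convert poor furrow progression into apparent failure of initiation, which is why healthy reporter controls are insufficient. This cross, however, already supplies the deciding comparison. RNAi siblings are equally affected with and without the reporter, and they retain enough differentiation for any worsening to have been visible.

1. Keep the cross at 25°C on the usual food. GAL4-driven depletion varies with temperature, and the agreement between siblings applies to these conditions.

2. Collect stage-matched, reporter-bearing control and RNAi larvae. Each should carry one copy of dpp-lacZ, because copy number affects the signal.

3. Fix and stain both groups together for β-galactosidase and Elav, adding phalloidin to show the furrow. Shared solutions limit technical differences.

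4. Acquire all images at one setting below saturation, so that intensities can be compared.

5. With genotypes concealed, measure stripe intensity above background, stripe area, and position relative to the Elav front. Inspect the margins separately, since totals can conceal local changes.

6. Log furrow presence, eye field area, and the Elav-positive fraction as usual. This ties each expression measurement to the severity of that disc.

7. Estimate the difference between control and RNAi with the larva as the replicate, because paired discs share a history. Describe it as a change in dpp reporter expression. A claim about the response to Dpp calls for phospho-Mad staining.

No additional reporter controls are needed for this batch. Revisit the sibling comparison if the hairpin, driver, temperature, or reporter insertion changes.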